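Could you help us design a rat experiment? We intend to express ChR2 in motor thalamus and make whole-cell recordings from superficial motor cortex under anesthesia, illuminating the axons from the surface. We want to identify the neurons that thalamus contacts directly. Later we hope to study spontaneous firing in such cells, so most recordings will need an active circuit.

The usual approach is to borrow the slice recipe and test every cell in tetrodotoxin (TTX) plus 4-aminopyridine (4-AP), but that silences the activity you want to study. Accepting every EPSP would risk counting relayed responses.

In mouse motor cortex in vivo, some EPSPs evoked at 20 mW survive topical TTX, and they begin earlier than those that disappear. Timing can therefore stand in for drugs after calibration. Less certainly, survival needs no 4-AP. Transfer to rats is unproven, so start with the mouse settings and check them as follows.

1. Set aside animals for calibration. Record baseline EPSPs with 2 ms pulses at 20 mW in a 400 µm spot.

2. Measure each latency from the start of the light to 10% of the EPSP peak.

3. Cover the craniotomy with 1 mM TTX. Confirm that spikes are blocked, repeat the pulses, and classify cells that still respond as connected.

4. In several cells from this known direct pathway, favoring those whose EPSPs disappeared, add 100 µM 4-AP with the TTX. Any recovery means that TTX alone misses direct inputs, so calibrate with both. Leave out 4-AP if early EPSPs survive without it and it restores nothing.

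5. To verify that surviving responses are glutamatergic, apply 20 mM NBQX and 30 mM AP5 topically, which should abolish them.

6. Plot pre-drug latency for the two classes and place a cutoff between them. This step matters most. The value is 5 ms in mouse anterior lateral motor cortex, but latencies differ even between mouse motor areas, so derive your own.

7. If the classes overlap, keep classifying pharmacologically, after recording spontaneous firing. If they separate, hold illumination and expression conditions constant, record the remaining rats without drugs, and report cells that respond before your cutoff as inferred thalamic targets.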